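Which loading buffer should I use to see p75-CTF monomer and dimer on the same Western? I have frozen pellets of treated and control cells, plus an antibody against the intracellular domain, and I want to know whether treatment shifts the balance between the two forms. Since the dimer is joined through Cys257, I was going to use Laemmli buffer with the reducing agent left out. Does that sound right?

Use SDS sample buffer with 1% β-mercaptoethanol (about 140 mM) instead. With none at all, this fragment can give a heavy smear and hardly any monomer, probably because it gets trapped in large aggregates. Your ratio could then be too high by an unknown amount. The disulfide in the transmembrane segment tolerates enough β-mercaptoethanol to clean up the lane, although the normal 5% puts it at risk.

Lyse cold with protease inhibitors and 10 mM iodoacetamide. That limits new disulfides, but don't count on it to stop smearing. Give all tubes the same heating and time in buffer, then look for monomer at 25–30 kDa and dimer around 50 kDa. Don't swap in equimolar DTT, as even 20 mM can reduce purified dimers.

The 1% figure is one lab's working value, so first try a single lysate at 0%, 1% and 5%, with blank lanes between them because reductant diffuses. You want a distinct monomer, less smear and a surviving dimer. Confirm that the dimer disappears with full reduction and in a C257A mutant, and compare ratios only between samples prepared alike.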